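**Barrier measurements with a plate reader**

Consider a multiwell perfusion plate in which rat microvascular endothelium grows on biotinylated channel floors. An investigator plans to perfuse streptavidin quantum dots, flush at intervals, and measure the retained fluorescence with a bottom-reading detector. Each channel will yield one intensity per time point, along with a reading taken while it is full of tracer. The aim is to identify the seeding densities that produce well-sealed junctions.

Junctions should be assessed with a protein such as FITC-avidin. In imaged flow channels, these cells give streptavidin dots an apparent resting permeability about four times that of avidin, although avidin is smaller. Expect the same with a plate reader, and check by running the probes in separate channels. The detector sums dots beneath, upon and within cells, and whether the dots cross at all remains an open question.

One practical approach begins with cell-free channels, to establish linear response and unused binding capacity. Perfuse tracer at 0.09 µM in Ringer's solution with 1% albumin, and read during short tracer-free flushes every 2 minutes for 20 minutes. Then

P = (S/I) × (V/A),

where S is the accumulation slope, I is luminal intensity, V is channel volume and A is wall area.

A single intensity contains no pattern, so examine companion channels under a microscope. Junctional leak appears as faster protein deposition along cell borders. Tabulate dots separately as apparent permeability, and select the seeding density from the avidin rates and images.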